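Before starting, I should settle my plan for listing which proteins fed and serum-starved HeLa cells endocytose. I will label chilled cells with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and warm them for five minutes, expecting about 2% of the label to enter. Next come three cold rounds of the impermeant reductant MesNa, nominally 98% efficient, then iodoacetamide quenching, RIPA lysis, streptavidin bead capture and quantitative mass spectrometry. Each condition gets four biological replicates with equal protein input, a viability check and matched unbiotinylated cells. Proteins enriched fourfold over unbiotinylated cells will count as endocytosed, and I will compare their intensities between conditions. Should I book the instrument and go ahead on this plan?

This design treats biotin that survives stripping as biotin that entered the cell, so its other possible sources need examining.

Leaky cells could admit the label, but the viability check makes widespread leakage unlikely. Bead binders and naturally biotinylated enzymes also appear in unbiotinylated cells and will cancel. Leftover MesNa could cleave internalised label after lysis, but iodoacetamide deals with that.

Unstripped surface label remains. Of 100 units attached, about 2 enter and 98 stay outside. Removing 98% of those leaves 1.96 units, so roughly half the captured label would never have been endocytosed, although results differ between labs and some find very little residue. If the quoted efficiency applied independently to each round, the residue would be negligible, but that cannot be assumed, because disulfides that survive one round are likely to be the least accessible in the next.

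The unbiotinylated control cannot reveal this residue, since it has no label to leave behind. An abundant surface protein that never enters could easily pass the fourfold threshold. Nor would a uniform correction work, since stripping probably varies between proteins. Four replicates would simply reproduce the bias.

Might the residue cancel between fed and starved cells? It would only if surface abundance and stripping were unchanged, and serum withdrawal is known to alter the surface levels of many receptors. A protein that accumulates on starved cells could then appear to be endocytosed more. Longer warming would raise the signal, but would also admit more recycling and change what is being measured.

The missing quantity is each protein's signal after stripping when no uptake has occurred. Its exact size is uncertain, but the stated figures make a contaminated list very likely.

The instrument should be booked for a revised design, in which every replicate of both conditions includes a matched dish that is labelled, kept cold throughout, and then stripped and processed identically. A protein should count as endocytosed only when its warmed signal reproducibly exceeds that of its own cold, stripped control. Fed and starved cells should then be compared on the warmed-minus-cold difference.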